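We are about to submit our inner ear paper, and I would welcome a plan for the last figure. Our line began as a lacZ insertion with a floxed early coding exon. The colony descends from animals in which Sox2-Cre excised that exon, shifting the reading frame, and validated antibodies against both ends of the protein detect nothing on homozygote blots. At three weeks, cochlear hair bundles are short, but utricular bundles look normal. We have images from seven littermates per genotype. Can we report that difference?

A hasty verdict would dismiss the normal utricle as the product of a leaky insertion and cost you a year of needless breeding. That worry applies when coding exons survive, so that splicing around a cassette can sustain the less demanding cell type. The remedy is a germline deletion with confirmed protein loss, and your excised exon and blots show that you already have one.

Go ahead with the ordinary analysis. Measure bundle height blind to genotype at matched positions in each organ, and calculate one mean per organ per mouse. Plot wild types, heterozygotes and homozygotes separately. Test the genotype-by-organ interaction on log height, with mouse as a random effect, and give a confidence interval for each organ's change.

If the interaction holds and the utricular interval excludes meaningful shortening, report that normal bundle height at three weeks requires the gene in the cochlea but not in the utricle. Saying that utricular cells never make the protein would be a separate claim, needing more than negative staining, and your figure does not depend on it.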